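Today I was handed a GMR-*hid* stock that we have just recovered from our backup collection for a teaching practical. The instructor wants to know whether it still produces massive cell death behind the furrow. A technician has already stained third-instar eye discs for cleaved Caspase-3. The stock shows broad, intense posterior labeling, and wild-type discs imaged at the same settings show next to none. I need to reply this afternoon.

Those dark wild-type discs would worry me if I were estimating normal apoptosis, which this antibody can miss. For that job I would check cleaved Dcp-1 in our own controls, since it reveals extra death in some labs' hands and almost none in others.

Here I am only confirming death driven by *hid*, and Caspase-3 is well suited to that. I will look through the matched images, verify that the heavy labeling lies behind the furrow in each GMR-*hid* disc, and tell the instructor that the stock works. No further staining is needed.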